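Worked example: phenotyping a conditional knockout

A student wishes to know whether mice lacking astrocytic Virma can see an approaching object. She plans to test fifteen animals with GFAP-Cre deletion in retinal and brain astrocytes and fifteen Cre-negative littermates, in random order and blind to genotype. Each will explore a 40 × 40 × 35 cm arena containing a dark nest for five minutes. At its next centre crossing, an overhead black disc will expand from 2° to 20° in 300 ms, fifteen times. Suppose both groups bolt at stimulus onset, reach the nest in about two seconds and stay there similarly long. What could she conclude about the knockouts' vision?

She could conclude that the knockouts can see an approaching object. Flight begins when the disc appears and matches that of littermates tested blind, so the mice must be detecting the stimulus and relaying it to escape circuits.

Because the deletion also affects brain astrocytes, one might wonder whether blunted fear could be mistaken for poor sight. That would matter if the knockouts had failed to flee. Here they run as promptly and hide as long as controls, so there is no deficit to misattribute. The test does not measure fine acuity, but detection of a high-contrast looming object is preserved without astrocytic Virma.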